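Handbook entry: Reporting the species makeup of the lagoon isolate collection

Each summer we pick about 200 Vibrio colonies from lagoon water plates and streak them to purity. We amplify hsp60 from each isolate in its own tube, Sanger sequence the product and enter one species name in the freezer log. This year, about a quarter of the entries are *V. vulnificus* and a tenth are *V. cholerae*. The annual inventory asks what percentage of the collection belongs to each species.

A hasty report that discounted these two species would understate their place in the collection. They do tend to be overrepresented when hsp60 is amplified from mixed community DNA and reads stand in for cells. Both carry the gene on each of their two chromosomes, which may contribute alongside primer affinity. Here, however, each isolate is amplified separately and counted once, however much product it gives. The ordinary tally is right.

1. Check each assignment against genome-derived references that include both hsp60 copies, because either copy identifies the same species.
2. Recheck ambiguous traces and list any that remain unclear as unidentified, so that doubtful calls do not enter a species total.
3. Divide each species' isolate count by the total number of isolates and multiply by 100. Apply no correction, because amplification yield never enters this calculation.
4. Label the result "percentage of isolates in the collection," because plating and picking determine which of the lagoon's organisms reach the freezer.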